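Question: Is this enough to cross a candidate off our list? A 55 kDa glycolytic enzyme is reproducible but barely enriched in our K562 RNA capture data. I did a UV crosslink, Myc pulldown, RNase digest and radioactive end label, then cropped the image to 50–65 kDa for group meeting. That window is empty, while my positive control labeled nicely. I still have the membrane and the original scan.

Best answer: Calling this negative would turn one empty window into a verdict on every form of the enzyme. A poorly enriched protein may bind through a rare species outside your crop. Even the main form could carry RNA that labels badly.

Reopen the full scan and probe your membrane for Myc, taking several exposures. Line up all radioactive bands with all Myc bands before dismissing any as contamination. A useful match needs UV for its label and is absent from untagged cells, so run those controls if you lack them. Give each species its own score, which is counts minus background, divided by its unsaturated Myc signal.

If a minor band stands out, particularly a smaller one, rule out proteolysis in the extract before describing a subpopulation. Finding it in unirradiated samples does not place it in living cells. See whether it builds up in standing lysate, declines with protease inhibitors or is lost with Myc at the other terminus.

If the entire lane is empty, write "unconfirmed", since crosslinking can be inefficient.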